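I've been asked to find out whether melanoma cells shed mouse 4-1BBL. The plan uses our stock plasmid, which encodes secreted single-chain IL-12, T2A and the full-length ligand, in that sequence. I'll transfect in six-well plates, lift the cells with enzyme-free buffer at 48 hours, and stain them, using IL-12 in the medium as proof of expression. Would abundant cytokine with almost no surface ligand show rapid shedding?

Trypsin stripping the epitope would be the obvious objection, but my harvest uses no enzyme. The weaker link is inferring that a type II membrane protein reached the surface because the secreted protein ahead of it in the frame got out. The leading product can thrive while the trailing one is hardly displayed. The cause is unknown, though a ribosome docked for secretion might be badly placed to insert a chain whose front end must remain cytosolic.

IL-12 followed by 4-1BBL gives just this picture in melanoma cells that display the ligand well from a separate plasmid. I would get nearly bare cells and cytokine-rich medium because of how the construct is arranged, and I'd be crediting a protease without any evidence for one.

To study removal, I first need ligand on the surface. If both genes stay in one frame, 4-1BBL must come first, with its signal anchor intact and its stop codon removed, followed by T2A and IL-12 with the p40 signal peptide. That matters much more for display than preserving a native C-terminus. I'll run separate plasmids alongside at equal total DNA mass, which also gives me unmodified ligand for comparison. Only after seeing surface staining and secretion at 48 hours will I look for released ligand and ask whether a protease inhibitor reduces it.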